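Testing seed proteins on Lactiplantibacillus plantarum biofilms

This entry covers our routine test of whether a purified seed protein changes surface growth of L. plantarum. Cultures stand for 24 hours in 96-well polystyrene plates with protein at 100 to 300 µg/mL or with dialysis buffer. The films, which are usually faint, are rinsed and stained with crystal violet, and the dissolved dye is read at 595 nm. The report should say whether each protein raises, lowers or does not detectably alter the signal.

1. Put four groups on every plate: culture with protein (Cp), culture with buffer (Cb), sterile medium with protein (Sp) and sterile medium with buffer (Sb). Incubate, rinse and stain them identically, since handling affects dye retention.

2. Average replicate wells and plot the four raw values. Corrected numbers can conceal an oversized background. Make sure Cb is clearly higher than Sb, or there will be too little film to reveal inhibition.

3. Subtract Sb from both Cp and Cb. This is the step that matters most. Using Sp for the treated wells presumes that protein adds the same staining with and without bacteria. It can add much more without them, and with faint films the overcorrection can pass for complete inhibition.

4. Test D = Cp − Cb across independent experiments. Wells on one plate share an inoculum and are only technical replicates.

5. Record I = Sp − Sb for each protein and report it alongside D, so readers can see the interference. Check every new protein, strain or plastic, because we cannot predict which will be affected.

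6. Compare Sp with Cp. When Sp is clearly higher, it cannot be the culture's background, so neither subtract it nor set the resulting negatives to zero. A lower Sp does not establish that the background is additive.

7. State the interval from D − I to D. If a fraction f of the interference remains in culture, the true effect is D − fI. The interval assumes f is between zero and one and excludes sampling error.

8. Word the conclusion to match. A D near zero is no detectable change in staining. A clearly negative D cannot come from extra dye binding, whereas a positive D below I might. Settle doubtful cases by microscopy or viable counts of attached cells.

Use separate blanks only where the background has been shown to be equal with and without cells. If I is negligible beside the effect sought, either choice will do.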